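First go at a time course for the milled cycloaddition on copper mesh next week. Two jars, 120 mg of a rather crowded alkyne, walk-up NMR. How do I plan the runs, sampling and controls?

Use one sampled run to find the timescale, then separate runs for the points that matter, since opening a jar changes its temperature, air and solvent content.

1. Rehearse with a cheap alkyne over two or three runs. Mesh breaks up, so prepare equal fresh portions, about eight times the alkyne's mass. Confirm that your azide is cleared for milling.
2. Divide the crowded alkyne into nine 13 mg portions. Use 1.1 equivalents of azide, one equivalent of sodium ascorbate and about 150 mg of sodium chloride for bulk, keeping the balls, liquid additive and frequency (25 to 30 Hz) fixed. Ascorbate can speed up crowded pairs even on metallic copper, possibly by releasing Cu(I) from surface oxide.
3. With the first portion, take roughly 10 mg of mixture at 0.5, 1, 3, 6 and 8 hours, keeping the mill balanced. Crowded pairs can need the full time, so continue while conversion rises.
4. Use four portions for uninterrupted runs, covering three informative times and one duplicate in the other jar. Extract the whole charge, including the mesh.
5. Use one for a control without mesh in a copper-free jar, ideally before rehearsing, one without ascorbate at a matching time to check that it helps your pair, and one for brief milling followed by standing. Keep the last spare.
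6. Immediately extract each sample into CDCl3, wash with aqueous EDTA, dry and filter, so it can't react in the NMR queue.

Add a known amount of trimethoxybenzene when extracting whole runs, and request a relaxation delay of about 30 seconds, because walk-up defaults distort integrals. Rerun one early tube the next day to check the quench.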